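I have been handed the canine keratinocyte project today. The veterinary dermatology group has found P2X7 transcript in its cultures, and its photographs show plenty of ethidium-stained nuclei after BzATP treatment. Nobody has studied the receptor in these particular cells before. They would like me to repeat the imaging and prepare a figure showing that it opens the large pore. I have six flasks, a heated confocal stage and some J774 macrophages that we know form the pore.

What catches my eye is that every photograph uses the same small dye. The canonical pore passes cations up to roughly 900 Da, but ethidium can enter cells with much more restricted permeability. Even matching the macrophages' positive fraction would leave the question open. I need to know whether a larger dye enters, and when each dye starts.

I will therefore run ethidium bromide and TO-PRO-3 (394 and 671 Da as salts) in parallel wells of both cell types, each with vehicle, BzATP, and BzATP plus a selective antagonist. To confirm activation, I also need a calcium response that depends on extracellular calcium and falls with the antagonist.

I will take frames every few seconds for at least 20 minutes at 37°C with controlled pH, since a final photograph hides delays. Excitation and collection will be 543 and about 605 nm for ethidium, and 633 and about 661 nm for TO-PRO-3. Each dye's threshold will be its vehicle mean plus three standard deviations. After excluding shedding cells, which can stain without a pore, I will tabulate percent positive and time to first uptake. I will also watch for blebbing, then check caspase-3 and viability at about 20 hours.

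If both dyes enter and the antagonist suppresses them, the figure can support a canonical pore. If the macrophages exclude TO-PRO-3, my assay needs fixing. If only the keratinocytes exclude it, I will try longer or stronger stimulation to catch slow entry. Failing that, my caption will say "ethidium permeability without detectable large-pore formation under these conditions."

In that case I would also retest differentiated cultures and look for truncated receptors, using splice-junction PCR and an antibody that does not need the C-terminus. I must be careful here, because evidence for this dye pattern is narrow and its link to truncation is correlational. I would still not know ethidium's route, or an exact size cutoff, since the dyes also differ in charge.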